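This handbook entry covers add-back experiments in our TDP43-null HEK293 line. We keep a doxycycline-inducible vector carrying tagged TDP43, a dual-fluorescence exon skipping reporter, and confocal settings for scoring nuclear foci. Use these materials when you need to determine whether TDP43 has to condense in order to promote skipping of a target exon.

The customary design replaces all C-terminal aromatics outside the conserved helix. It also removes two flanking tryptophans that support splicing, making condensation falsely appear essential.

1. Substitute serine for the disordered segments' phenylalanines only, because this stops condensation while largely sparing splicing.
2. Mutate the two tryptophans in a separate construct, because weak skipping despite persistent droplets exposes their other role.
3. Compare foci and skipping with wild type at matched expression, because both depend on dose.
4. Base your conclusion on the phenylalanine mutant, because activity without condensation is informative, whereas failure alone is ambiguous.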